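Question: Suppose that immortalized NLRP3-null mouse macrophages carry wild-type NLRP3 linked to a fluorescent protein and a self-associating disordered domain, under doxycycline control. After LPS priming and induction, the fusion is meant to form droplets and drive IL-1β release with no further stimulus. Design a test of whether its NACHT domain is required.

Model answer: The protein is activated by imposed self-association. This may destabilize an inactive conformation, so drugs that rely on that conformation become unreliable tests of function. Here the droplets probably loosen the closed NACHT state that MCC950 maintains, and using that drug alone could falsely suggest that NACHT is unnecessary.

Clustered NLRP3 can resist MCC950, even when unmutated and treated before expression, while still depending on NACHT. Therefore, titrate oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM) and CY-09 (1.5–6 µM) beside it. Dose 30 minutes before priming and induction, and compare IL-1β with vehicle at 11 hours. Confirm that MCC950 inhibits R258W and nigericin-stimulated wild-type NLRP3, and exclude doses that inhibit a trimerized pyrin domain. Finally, make a Walker A mutant of the fusion. NACHT is required if this mutant is silent and the alternative inhibitors suppress release.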